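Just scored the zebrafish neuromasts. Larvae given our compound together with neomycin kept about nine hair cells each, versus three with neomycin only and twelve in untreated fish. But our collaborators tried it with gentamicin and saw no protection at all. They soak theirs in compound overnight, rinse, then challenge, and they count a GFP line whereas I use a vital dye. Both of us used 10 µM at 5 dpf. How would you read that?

My best bet is that your compound has to be present during the challenge, and their rinse removes it. Many protectants reversibly block aminoglycoside entry through the mechanotransduction channel, which would fit both results.

The next possibility is a real difference between antibiotics. Neomycin kills largely within an hour, whereas gentamicin also causes delayed death, and some compounds protect against only one. The readout is less likely, although GFP can linger in dying cells and uptake of dyes such as FM1-43 depends on transduction. Channel block would tend to make your dye underestimate protection.

I'd run one experiment crossing both antibiotics with both schedules, ideally using your dye on their GFP fish. Try 200 µM neomycin for 30 minutes with an hour's recovery, alongside their gentamicin conditions. Include untreated, compound-only and antibiotic-only groups, with about ten larvae each, and score the same neuromasts blind. Use one batch of embryo medium, since calcium and magnesium strongly affect killing.

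If protection follows the schedule, they should keep the compound in throughout. If it follows the antibiotic, try 3 to 30 µM compound, as tolerated, against short and long gentamicin exposures before calling it neomycin-specific. If dye and GFP disagree, settle the count with parvalbumin staining. Gentamicin-Texas Red uptake would then show whether you are blocking entry.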